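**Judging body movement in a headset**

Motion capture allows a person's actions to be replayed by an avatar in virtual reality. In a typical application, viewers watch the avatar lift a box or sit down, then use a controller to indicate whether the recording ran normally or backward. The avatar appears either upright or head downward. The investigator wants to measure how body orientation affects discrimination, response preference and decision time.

Hold the avatar's orientation constant for a whole block, and turn it over only during a rest. Counterbalance which orientation comes first, and shuffle equal numbers of normal and reversed recordings inside each block.

If orientations are mixed, the oddness of an inverted body may influence the playback judgment, and readjusting may take time. Bias and latency differences can then come from the schedule itself, although a sensitivity difference should survive blocking. This extension from faces is untested, so check it by randomly assigning viewers to mixed or blocked schedules.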